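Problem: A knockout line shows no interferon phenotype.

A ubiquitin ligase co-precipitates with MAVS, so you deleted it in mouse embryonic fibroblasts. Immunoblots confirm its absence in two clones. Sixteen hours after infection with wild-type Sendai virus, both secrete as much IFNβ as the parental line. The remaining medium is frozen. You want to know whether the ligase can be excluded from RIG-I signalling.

The only stimulus was wild-type Sendai. This virus exposes the loss of core components such as MAVS, but can induce full interferon when a partial contributor is missing. That masking is known from one adaptor in mouse fibroblasts, so check whether it applies to yours.

1. Most importantly, repeat the infection beside established Sendai strains lacking the C or V interferon antagonist, keeping dose and time equal. Include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA.
2. Assay the frozen medium for IL-6, because NF-κB can fail while interferon holds up. Confirm any drop with IκBα transcripts.
3. Examine IRF7 along with IRF3, whose dimers may look normal regardless. Follow IFNα transcripts other than α4 from early in infection, together with secreted IFNα.
4. If a defect appears, restore the ligase and repeat the stimulus that exposed it.

Rescued defects with several stimuli support a role. Normal responses throughout support dispensability in these cells, though redundancy is possible. Until then, report unchanged IFNβ for this virus, dose and time only.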